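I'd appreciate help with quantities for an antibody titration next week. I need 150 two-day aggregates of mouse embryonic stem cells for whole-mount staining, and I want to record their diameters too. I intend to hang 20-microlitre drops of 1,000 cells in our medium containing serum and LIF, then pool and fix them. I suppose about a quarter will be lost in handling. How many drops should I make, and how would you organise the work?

Most people would budget one aggregate per drop and add a margin for losses, and that is right for your experiment. The assumption fails when these cells are hung in serum-free N2B27, where each drop forms several aggregates of unequal size and round-bottomed wells become the best bet. Your medium contains serum and LIF, in which they form one per drop, so counting drops counts aggregates.

1. Divide the number you need by the fraction you expect to recover. That gives 150/0.75 = 200 drops. Since your loss figure is an estimate, make 220.

2. Dissociate the culture to single cells and count them. For 1,000 cells in 20 microlitres, you need 50,000 cells per millilitre. The drops will use 4.4 millilitres, so prepare 5 millilitres containing 250,000 cells in your usual medium.

3. Pipette the drops onto the insides of dish lids, spacing them so that they cannot run together. Mix the suspension regularly so that early and late drops receive the same number of cells.

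4. Put sterile PBS in the dish bases to limit evaporation. Turn the lids over smoothly, replace them and incubate for 48 hours.

5. Record how many drops remain intact, leaving out any that have merged, fallen or dried. This is your aggregate count before harvest.

6. Collect with a wide-bore tip and photograph promptly at a calibrated magnification. Wash and fix straight afterwards, because living aggregates left touching can fuse.

7. Measure diameters from the photographs and report their mean and spread for a nominal input of 1,000 cells. Divide the final aggregate count by the number of drops made to get a recovery figure for future batches.

At the loss you expect, this will leave about 165 aggregates, enough for the titration with a few spare. Keep your medium and your lids, and set up 220 drops.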